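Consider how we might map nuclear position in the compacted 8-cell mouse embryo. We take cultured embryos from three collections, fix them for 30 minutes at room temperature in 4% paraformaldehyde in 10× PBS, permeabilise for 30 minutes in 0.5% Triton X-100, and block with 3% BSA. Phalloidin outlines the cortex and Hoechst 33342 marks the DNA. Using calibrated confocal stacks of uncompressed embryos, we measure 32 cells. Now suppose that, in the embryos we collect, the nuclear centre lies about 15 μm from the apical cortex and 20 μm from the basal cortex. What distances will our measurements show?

My starting point is that 15 plus 20 μm gives a cell about 35 μm deep, which is reasonable for this stage. Calibrated stacks of uncompressed embryos should recover those distances if the preparation preserves them, and ordinary fixation would change them only modestly.

But I notice that the fixative is made in 10× PBS. Taken as written, that is roughly 3,000 mOsm before counting formaldehyde, about ten times the embryo's osmolality. Water leaves blastomeres within seconds to a minute or so, while crosslinking takes many minutes, and the zona offers no osmotic protection. I would expect the cells to shrivel and then be fixed that way. Triton and later washes would not reliably restore their shape.

How large would the change be? If roughly a fifth of the cell volume is osmotically inactive, full equilibration would leave about 30% of the volume, or two-thirds of each linear dimension. Fixation may interrupt that, but the error should still be several micrometres, comparable to the 5 μm asymmetry of interest. Nor can I assume proportional shrinkage, because the free apical surface can collapse differently from the adherent basal contacts. All three collections would share the distortion.

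So I expect distances clearly shorter than 15 and 20 μm, very roughly 10–12 and 13–16 μm if shrinkage were uniform, with distorted outlines and an unreliable apical-to-basal ratio. I would check whether "10×" meant the stock, fix in a final concentration of 1× PBS, and compare against a few live embryos with membrane and DNA labels.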